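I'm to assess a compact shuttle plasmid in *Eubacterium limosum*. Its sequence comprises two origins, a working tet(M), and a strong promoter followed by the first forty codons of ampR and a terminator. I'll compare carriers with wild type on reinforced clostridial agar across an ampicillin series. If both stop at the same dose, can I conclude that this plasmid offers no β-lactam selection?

I'd be ruling out a family of drugs from one member on one medium. That is often unsafe, since a gene can protect under conditions other than those tried. In this species, full-length ampR fails on ampicillin agar yet works in broth and on carbenicillin plates, for unknown reasons.

But for protection to be overlooked, there has to be an enzyme to provide it. Forty codons are a small fraction of the gene and cannot encode a working β-lactamase. No change of drug or medium will supply the rest.

I'll run the series as planned and, if the strains match, list the plasmid as offering tetracycline selection only.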